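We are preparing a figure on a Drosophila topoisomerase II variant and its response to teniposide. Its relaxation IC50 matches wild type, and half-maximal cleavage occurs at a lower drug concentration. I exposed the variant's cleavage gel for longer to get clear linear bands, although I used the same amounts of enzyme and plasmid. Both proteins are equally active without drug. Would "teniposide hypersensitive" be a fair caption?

That longer exposure suggests that the variant may break much less DNA. If its maximal cleavage has collapsed, it can be resistant despite a normal IC50 and a lower midpoint, which is only halfway to its own ceiling. Using images without clipped bands, measure linear DNA as a percentage of input at saturating teniposide. Subtract each enzyme's drug-free percentage, then divide the variant's net value by wild type's across replicates. A ratio far below one supports biochemical resistance. Even "sensitive" requires that this height be preserved along with potency.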